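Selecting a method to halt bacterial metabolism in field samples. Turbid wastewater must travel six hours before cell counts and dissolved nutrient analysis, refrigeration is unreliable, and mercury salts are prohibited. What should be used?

Split the sample at collection, because no single preservative suits both analyses.

For cell counts, add buffered, particle-free formaldehyde to 2% final and keep it dark. Six hours unrefrigerated is fine. Disperse flocs with pyrophosphate and gentle sonication before DAPI or SYBR counting. Colony counts need an unfixed sample on ice instead.

For nutrients, filter immediately through a glass fibre prefilter and a 0.2 µm membrane, which removes most bacteria. Acidify one portion to pH below 2 with sulfuric acid, usually about 2 ml concentrated acid per litre, for ammonium, nitrate plus nitrite, and total dissolved phosphorus. Leave another unacidified for nitrite and orthophosphate, packed with ice packs and analysed on arrival.

Always filter before acidifying, since acid releases nutrients from solids. Bring spare filters and run a field blank.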